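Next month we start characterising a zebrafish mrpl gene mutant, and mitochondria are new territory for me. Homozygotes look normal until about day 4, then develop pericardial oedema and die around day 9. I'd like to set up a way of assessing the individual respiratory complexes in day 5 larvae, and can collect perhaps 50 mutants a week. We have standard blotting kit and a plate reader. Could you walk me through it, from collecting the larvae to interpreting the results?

Start with subunit westerns plus plate assays for complex IV and citrate synthase.

- Sort day 5 larvae by oedema, genotyping a subset to confirm your sorting. Anaesthetise, pool, remove the water and snap freeze, treating healthy siblings identically. Allow 15 for blots and 30 for enzymes, from each of at least three clutches.
- For blots, homogenise in RIPA with protease inhibitors and load 20 µg, warmed at 37 °C because boiling aggregates Mt-co1. Probe Ndufb8 or Ndufs3 (I), Sdha (II), Uqcrc2 (III), Mt-co1 (IV), Atp5a (V) and Vdac1. Test antibodies on wild types first, as mammalian ones may not cross-react.
- For activity, homogenise in about 150 µL of cold sucrose buffer and spin at 600 g for 10 minutes. Try 2 to 10 µg of supernatant protein per well at 28 °C. Follow cyanide-sensitive oxidation of reduced cytochrome c at 550 nm, normalising to citrate synthase measured with DTNB at 412 nm.

Expect I and IV to fall most, with nuclear-encoded II preserved. If everything drops, suspect sick larvae or fewer mitochondria and try day 4. Normal Atp5a doesn't clear complex V, because its F1 portion assembles independently.

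If the antibodies fail, proteomics on pools of 10 to 20 larvae covers all five complexes.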